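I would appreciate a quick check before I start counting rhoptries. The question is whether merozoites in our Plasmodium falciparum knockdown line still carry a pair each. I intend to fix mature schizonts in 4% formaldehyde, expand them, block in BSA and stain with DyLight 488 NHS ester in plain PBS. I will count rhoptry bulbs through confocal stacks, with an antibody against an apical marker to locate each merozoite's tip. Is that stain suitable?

The contrast in these stacks comes from dye reacting with amines, and in plain PBS it picks out protein-dense structures. That becomes a limitation when you need red cell, parasite or nuclear membrane outlines, which call for 3% BSA in the dye solution. Your targets are rhoptries, which are protein-dense and show well in PBS. Blocking beforehand with BSA leaves that pattern intact.

Record the diluent, use it for both knockdown and control, and count the bulbs at each marked tip. Go ahead with plain PBS as planned.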